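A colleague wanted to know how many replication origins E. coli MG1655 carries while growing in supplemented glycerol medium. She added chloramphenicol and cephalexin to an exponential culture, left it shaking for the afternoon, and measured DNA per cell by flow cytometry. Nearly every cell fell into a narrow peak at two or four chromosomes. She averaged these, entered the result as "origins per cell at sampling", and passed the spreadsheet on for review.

That entry should read "upper bound". Chloramphenicol stops translation quickly but permits initiation for longer than rifampicin does, which can inflate the count by roughly a quarter. The added rounds run to completion, so the peaks stay narrow. She should repeat with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours, then average the chromosome numbers, weighted by each peak's share of cells. Because findings vary between labs, she should also put half of that culture through her original treatment to check the gap.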